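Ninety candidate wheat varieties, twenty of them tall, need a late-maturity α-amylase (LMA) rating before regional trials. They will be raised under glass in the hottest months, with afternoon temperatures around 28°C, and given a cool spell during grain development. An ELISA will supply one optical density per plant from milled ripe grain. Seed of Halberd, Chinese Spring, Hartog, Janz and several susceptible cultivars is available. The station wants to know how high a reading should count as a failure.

Write a plant's log optical density as y = b + g + e, where b is the assay baseline, g is the increase from LMA under the conditions applied, and e is noise.

A failure should mean that g exceeds zero. With negatives of mean m and standard deviation s, the working rule is to fail readings above T = m + 3s. This marks the upper edge of background only if g is near zero in those negatives after the shock.

For Halberd and Chinese Spring, that condition was established without shock. Their 7B resistance can be overcome when cooling follows warm growth. Their g then adds directly to m, so doubling their optical densities doubles the threshold on the original scale. Uneven induction enlarges s as well. Susceptible candidates pass, and height-specific thresholds concentrate the mistakes among the twenty talls.

Keeping g near zero in the negatives dictates the procedure.

1. Select at least two cultivars known to remain low after shock, here Hartog and Janz. Only phenotype records or a pilot can establish this.
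2. Replicate all controls, including tall and semi-dwarf susceptibles, with and without shock. Shock them alongside the candidates about 28 days after anthesis, recording the fall in temperature.
3. Estimate b from unshocked Halberd and Chinese Spring, and judge severity from their shocked counterparts. Exclude both sets from T. Evidence from other laboratories is mixed, so use this contrast to check the effect at the station.
4. Require little change in Hartog and Janz, and clearly higher readings in shocked susceptibles. Rerun if either requirement fails.
5. Compute T afresh for each run from shocked Hartog and Janz, validating the multiplier locally.
6. Reexamine narrow tall failures, for which a semi-dwarf reference may be harsh.
7. Because g depends on conditions, summer rankings may not carry over. Before rejecting candidates that fail only in summer, test them without shock at 22–23°C by day and 15°C overnight.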